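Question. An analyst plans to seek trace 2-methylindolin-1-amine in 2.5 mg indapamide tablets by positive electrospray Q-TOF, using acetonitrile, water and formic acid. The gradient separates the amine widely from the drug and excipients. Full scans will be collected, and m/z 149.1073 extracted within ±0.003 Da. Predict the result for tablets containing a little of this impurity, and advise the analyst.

Model answer. Ion suppression by the abundant drug is the obvious concern, but the drug elutes elsewhere.

More important, a readily altered molecule passes through an energetic step assumed to have a single effect. Such steps can attack other susceptible groups, depleting the expected species and creating new ones. For instance, returning copper and zinc to the enzyme SOD1 restores its activity but can also oxidise its cysteines, so the protein tested differs from the one intended.

Here the intended change is protonation, and the susceptible group is the aminoindoline. Any change in mass takes it outside the window, so expect a small or missing peak and possibly a false negative.

Specifically, this compound can appear chiefly as [M+H−2H]⁺, plausibly by oxidation in the source, though it may occur in solution. The analyst should extract 147.0917 first, treating 149.1073 as optional support at trace levels. As evidence across instruments is lacking, a fresh standard should confirm the choice. Identification must rest on retention time, because the protonated degradant 2-methylindol-1-amine has precisely the same formula as the dehydrogenated ion.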